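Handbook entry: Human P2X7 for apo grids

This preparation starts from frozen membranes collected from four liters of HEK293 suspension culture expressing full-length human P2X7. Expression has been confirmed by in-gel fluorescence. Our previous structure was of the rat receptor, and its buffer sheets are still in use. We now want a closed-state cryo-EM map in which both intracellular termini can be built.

The construct is human, whereas the buffer sheets were written for rat. At the rodent level of 8 mM cholesteryl hemisuccinate (CHS), human P2X7 can give good extracellular and transmembrane density with little or none for the termini.

1. Homogenize in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol to disperse the membranes.
2. **Extract in 40 mM dodecyl maltoside (DDM) and 17 mM CHS to preserve cytoplasmic density.** For 100 mL, dissolve 2.04 g DDM and 1.03 g CHS Tris salt by sonication. This concentration works, although the optimum is unknown.
3. Mix for 90 minutes, then remove debris at 186,000 × g for one hour, all at 4 °C.
4. Affinity-purify in Tris-buffered saline, 5% glycerol, 1 mM DDM and 0.2 mM CHS, since only extraction needs extra sterol.
5. Remove aggregates by gel filtration in 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM.
6. Classify early particles in 3D, because intact protein can still lack cytoplasmic density.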